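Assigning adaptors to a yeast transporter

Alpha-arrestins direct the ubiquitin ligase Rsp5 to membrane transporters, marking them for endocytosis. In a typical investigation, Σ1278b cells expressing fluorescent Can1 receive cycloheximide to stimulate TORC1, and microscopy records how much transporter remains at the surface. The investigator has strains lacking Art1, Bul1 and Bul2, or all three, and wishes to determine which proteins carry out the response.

The nitrogen source decides whether this comparison works. Although proline provides an attractively low TORC1 baseline, limited evidence indicates that cycloheximide then removes Can1 independently of all three adaptors, producing false negatives.

Supply nitrogen solely as 10 mM ammonium sulfate, withholding the substrates arginine, lysine and histidine to avoid recruiting Art1. Apply 50 µg/mL cycloheximide for three hours and measure membrane-to-interior fluorescence relative to untreated cells. Under these conditions, internalisation requires Bul1/2.

Cells that must begin on proline should instead receive ammonium as the stimulus, with YPT6 deleted to prevent recycling.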